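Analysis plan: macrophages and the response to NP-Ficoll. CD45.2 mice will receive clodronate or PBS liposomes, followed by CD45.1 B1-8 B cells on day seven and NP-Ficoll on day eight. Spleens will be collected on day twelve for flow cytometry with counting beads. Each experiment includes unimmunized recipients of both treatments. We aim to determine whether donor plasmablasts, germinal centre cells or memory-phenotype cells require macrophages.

Express each donor subset as a percentage of all B cells in the same spleen, and report overall B cell loss separately. Clodronate can leave the pool profoundly reduced despite an eight-day wait, so absolute counts could suggest failed priming of every subset.

We will first plot total lymphocytes and B cells, including CD138-positive, CD19-low cells. If the pool shrinks, the primary outcome will be 100 × subset events ÷ total B cell events, substituting host B cells if donors are abundant. Otherwise, counts will stand.

Evidence for this approach is limited and laboratories disagree, so unimmunized recipients will test whether donors track the pool. Matching donor frequencies across treatments will support normalization. Matching donor counts despite host loss will return us to counts. If neither matches, we will divide responding counts by each treatment's mean unimmunized donor count.

We will analyse log-transformed values, blocking by experiment, and plot individual mice. We will call a defect selective only if the subset falls both after normalization and as a share of donor cells.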